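Two-photon microscopists need to trade laser power against fading. Many dyes bleach with at least the cube of power, but fixed DAPI, a DNA stain, bleaches no more steeply than the square near 590 nm. Nobody knows why. The cubic rule overprices fast imaging.

I also read that expectations from human serum exaggerate how much cholesterol macrophages export to mouse serum through the transporter ABCA1. Possibly mouse serum holds less of its preferred acceptor. Both estimates describe their source better than their target.

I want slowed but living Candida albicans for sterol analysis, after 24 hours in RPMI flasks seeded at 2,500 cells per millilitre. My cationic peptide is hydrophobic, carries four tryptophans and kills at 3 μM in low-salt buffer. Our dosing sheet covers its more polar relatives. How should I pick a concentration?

That sheet describes another class, so it will lend my peptide that class's weaknesses. It is my cubic rule, or my human serum. Its salt allowance would probably make me overdose and lose the biomass.

The particular fact, thinly supported, is that a polar analogue can need thirty times its buffer killing concentration in RPMI, while a tryptophan-rich one inhibits sparse cultures without any increase. My dose could therefore be below 3 μM. I'll run twofold dilutions from 0.4 to 100 μM under flask conditions, locate 90% metabolic inhibition, and begin at a quarter to a half of that, checking growth and membrane integrity before harvest.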